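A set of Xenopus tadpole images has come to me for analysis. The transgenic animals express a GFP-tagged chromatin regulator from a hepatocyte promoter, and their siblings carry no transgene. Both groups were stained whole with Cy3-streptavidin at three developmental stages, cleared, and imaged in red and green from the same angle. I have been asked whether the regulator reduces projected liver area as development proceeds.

The stain depends on biotin inside the very cells that this regulator alters. It could therefore fade in transgenics alone and imitate a shrinking organ. Excess UHRF1 abolishes liver staining in zebrafish between days 5 and 7, so identical processing does not reassure me.

I will overlay the channels at each stage. Complete red coverage in both groups would let me keep Cy3. Green liver without red, beside normally stained siblings, means I should measure transgenics by GFP and siblings by Cy3 at all stages.

Before mixing labels, I will find a stage when transgenics show both and trace each liver independently in each channel. With d = ln(GFP area / Cy3 area), the ratio exp(mean d) and its confidence limits must sit near one relative to the reduction we care about, and d must not drift with size. Failing that, I will request histology.

I am borrowing this from a single fish model, so I will verify some late GFP boundaries anatomically. My summary will identify the labels and treat lost staining as its own finding.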